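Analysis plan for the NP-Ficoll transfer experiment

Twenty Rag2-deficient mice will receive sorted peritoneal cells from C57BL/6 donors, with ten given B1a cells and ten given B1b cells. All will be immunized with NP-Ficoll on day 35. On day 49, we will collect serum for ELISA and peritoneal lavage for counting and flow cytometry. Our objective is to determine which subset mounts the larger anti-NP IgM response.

B1a recipients may acquire B1b cells, masking a difference in group means or titers per total B cell. Because findings vary between laboratories, we will first check composition. In every mouse, we will gate B1 cells without CD5, split them by CD5, and multiply each subset's fraction of live cells by the live lavage count. We will relate anti-NP IgM to each count using scatterplots and Spearman correlations, overall and within groups. We will provisionally credit a subset only if it tracks titers in both groups better than total B1 number does.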